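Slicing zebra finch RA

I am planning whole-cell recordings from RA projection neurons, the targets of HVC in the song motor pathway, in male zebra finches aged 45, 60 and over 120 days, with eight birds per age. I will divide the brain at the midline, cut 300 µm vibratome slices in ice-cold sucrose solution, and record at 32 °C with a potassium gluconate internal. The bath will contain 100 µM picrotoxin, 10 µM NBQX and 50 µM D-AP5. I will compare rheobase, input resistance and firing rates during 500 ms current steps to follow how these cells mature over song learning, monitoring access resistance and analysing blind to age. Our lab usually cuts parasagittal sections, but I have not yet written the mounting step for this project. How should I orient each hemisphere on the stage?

The main reason to fuss over the cutting angle for RA is to preserve incoming axons. The fibres from HVC run for millimetres, so a tilt of just a few degrees can carry many of them out of a 300 µm slice. That would matter if you were stimulating the tract, but you are injecting current at the soma with AMPA, NMDA and GABA-A receptors blocked. Your measurements don't depend on keeping that connection.

Cutting the recorded cell is more relevant, since lost dendrites can raise input resistance and lower rheobase. However, RA projection neurons spread their dendrites roughly 100 to 150 µm in all directions, without a long apical trunk to align with the blade. A cell 60 µm below the surface will lose some branches in any plane. Dendritic changes with age could alter the fraction lost, but I would not expect another orientation to remove that effect. The axon initial segment lies within a few tens of micrometres of the soma, so it should usually survive at ordinary recording depths.

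Yield and identification also give you little reason to change. RA in males is roughly half a millimetre or more across at these ages, which should provide one to three useful slices per hemisphere. It may look less distinct at 45 days because there is less myelin, but that applies in every plane, and familiar parasagittal landmarks will help you find it in the caudal arcopallium. It also sits around 2 mm from the midline, comfortably clear of both your dividing cut and a thin layer of glue. That cut gives you a broad, flat base that is easy to reproduce across all 24 birds.

I am confident your lab's usual approach is right here. Glue each hemisphere with its cut medial face down and its lateral surface up, and cut parasagittal slices at all three ages.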